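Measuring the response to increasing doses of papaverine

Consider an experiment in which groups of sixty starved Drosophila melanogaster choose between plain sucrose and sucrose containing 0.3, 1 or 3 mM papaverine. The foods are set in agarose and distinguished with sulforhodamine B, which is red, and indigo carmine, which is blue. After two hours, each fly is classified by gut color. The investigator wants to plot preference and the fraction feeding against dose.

Gut color records a meal only while its dye remains visible. In food containing papaverine, indigo carmine can become less visible with time. Exclusive papaverine feeders may then be classed as unfed, and mixed feeders as having chosen plain sucrose. The curves would show too much avoidance and too little feeding. A conventional dye swap retains this fault on half the plates.

At every dose, therefore, color the papaverine food with sulforhodamine B at 0.5 mg/mL and the plain sucrose with indigo carmine at 0.25 mg/mL. Alternate only their positions. Because this design does not cancel dye preference, include plates offering both colors without papaverine.

For each plate, preference is (red − blue)/(red + blue + purple), and values below zero indicate avoidance. Participation is the colored share of all flies and must be at least 50%.

This precaution rests on a qualitative observation, and its dependence on dose is unknown, so counts from the reverse pairing cannot be corrected. To examine it locally, compare each dye with and without 3 mM papaverine when fresh and after the full storage and feeding interval.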